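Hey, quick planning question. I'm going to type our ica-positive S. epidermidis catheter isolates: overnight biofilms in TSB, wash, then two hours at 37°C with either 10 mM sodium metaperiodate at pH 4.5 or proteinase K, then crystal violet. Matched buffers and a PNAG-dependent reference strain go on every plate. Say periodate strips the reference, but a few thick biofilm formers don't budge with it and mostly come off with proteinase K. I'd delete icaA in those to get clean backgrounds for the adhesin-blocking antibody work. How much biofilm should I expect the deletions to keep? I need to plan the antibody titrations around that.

The conventional reading is that periodate resistance plus protease sensitivity means a protein biofilm, so an icaA deletion should keep most of its biomass. S. epidermidis can certainly build such biofilms through Aap or Embp. But if the deletions collapsed instead, could I explain it?

Periodate opens sugar rings between neighboring hydroxyls. In PNAG that means cutting between carbons three and four, which leaves the chain connected. Oxidation therefore need not cause detachment, and the resulting aldehydes might even link to nearby amines. A thick, PNAG-rich matrix could plausibly survive two hours, though results differ between labs, and some see no such resistance. The reference shows that the reagent works, but only shows that oxidation suffices to release that particular strain's matrix. Matched buffers exclude an acid effect without resolving this.

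Proteinase K sensitivity is the better argument for independence, since many PNAG-dominated biofilms resist it. Yet it shows only that protein is necessary. If proteins anchor or tie together a polysaccharide matrix, digesting them could release a biofilm that also needs PNAG. Moreover, both treatments test what holds a finished biofilm together, whereas deletion tests what is needed to build one.

These isolates are ica-positive and form thick biofilms in TSB, a combination that strongly suggests PNAG production. A mixed matrix therefore seems to me somewhat more likely than a truly independent one, although individual isolates may differ.

I would plan for the deletions to lose most of their biofilm, possibly leaving little beyond an attached layer. My confidence is only modest, and this typing cannot supply a percentage. Before making mutants, I would grow the candidates with dispersin B, which actually hydrolyzes PNAG, and favor those that still build thick biofilms while the reference fails. Then I would set the antibody titrations from each mutant's measured biomass.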